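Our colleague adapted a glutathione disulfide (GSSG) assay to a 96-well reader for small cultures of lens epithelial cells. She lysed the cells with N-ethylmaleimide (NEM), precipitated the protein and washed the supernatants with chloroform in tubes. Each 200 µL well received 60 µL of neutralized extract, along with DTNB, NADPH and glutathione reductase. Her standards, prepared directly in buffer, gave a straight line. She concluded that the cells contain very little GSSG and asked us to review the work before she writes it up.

The low values cannot yet be attributed to the cells. Extract fills 30% of each well, and at that loading chloroform can cost more than half the cycling rate, probably because dissolved solvent inhibits the reductase. Her standards never met chloroform, so their linearity says nothing about this. Processing them identically would correct the bias without recovering sensitivity. Dichloromethane would still cost about half the rate.

She should repeat the preparation with 1-octanol, which barely enters water and preserves about 95% of the rate. She should shake each acid supernatant with five volumes for two minutes, spin for 30 seconds at 10,000 × g and discard the upper layer, performing three extractions in total. This leaves under 1% of the NEM and requires no evaporation. After neutralizing, she should read samples alongside identically processed standards at one temperature, subtract the blank slope and divide by the calibration slope.

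Experience with this cleanup comes from blood, so she should check precision and spike recovery in her lysates, and compare a processed standard with one in plain buffer.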